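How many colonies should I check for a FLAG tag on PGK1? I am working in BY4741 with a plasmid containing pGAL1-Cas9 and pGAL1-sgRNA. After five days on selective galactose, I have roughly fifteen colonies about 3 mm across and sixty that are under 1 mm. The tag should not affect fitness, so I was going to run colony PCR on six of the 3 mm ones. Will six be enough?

Which six you choose matters more than the number, and I would use the sub-millimeter ones. You have pGAL1 in both cassettes, and recombination between them tends to leave cells that grow quickly but edit poorly. Correctly tagged cells can lag simply because they have been making Cas9 and repairing a break.

Six gives a 95% chance of a hit if about 40% are edited. Until you know your rate, try ten small, separate colonies, with a few big ones for comparison. Place the primers outside the homology arms and confirm by sequencing, since size only improves your odds.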